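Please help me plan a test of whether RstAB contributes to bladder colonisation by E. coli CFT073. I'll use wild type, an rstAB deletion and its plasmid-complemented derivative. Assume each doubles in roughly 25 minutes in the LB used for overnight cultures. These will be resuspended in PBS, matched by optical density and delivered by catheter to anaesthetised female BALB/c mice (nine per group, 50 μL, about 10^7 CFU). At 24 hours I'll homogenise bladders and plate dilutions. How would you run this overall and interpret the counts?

A generally slow mutant could mimic a colonisation defect, but your matched doubling times argue against that. Poorer growth specifically in urine would be a real contribution, which a urine growth curve could distinguish.

Among the handling steps, brief PBS exposure, anaesthesia and plain catheter tubing should affect the strains alike. Antiseptic lubricant or homogenisation detergent could preferentially kill an envelope-regulation mutant, but plain lubricant and cold PBS avoid this. Optical density would need to misjudge viable numbers severalfold to matter, which is unlikely and easily checked by plating inocula.

Selection ends inside the mouse, so plasmid loss could weaken rescue. Over 24 hours this is usually modest, and parallel selective plating will measure it.

Your design should work. Grow all strains statically at 37°C to favour type 1 fimbriae, ideally with empty vector in wild type and mutant, and wash away antibiotic. Empty the bladders, instil slowly to limit reflux, and compare log CFU per bladder on nonselective agar, noting the detection limit. Lower mutant counts restored by complementation mean RstAB contributes to colonisation at 24 hours. A drop without rescue leaves attribution unresolved, while similar counts argue against a large contribution, roughly tenfold or more, under these conditions.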